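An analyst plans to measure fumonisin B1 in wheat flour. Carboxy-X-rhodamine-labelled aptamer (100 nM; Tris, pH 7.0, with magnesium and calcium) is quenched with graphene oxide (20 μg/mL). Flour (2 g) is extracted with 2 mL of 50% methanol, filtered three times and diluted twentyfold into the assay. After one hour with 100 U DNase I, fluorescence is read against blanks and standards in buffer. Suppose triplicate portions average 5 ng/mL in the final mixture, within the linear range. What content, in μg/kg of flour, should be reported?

Your conversion has two steps. The twentyfold dilution means that 5 ng/mL in the final mixture corresponds to 100 ng/mL in the extract. You used 2 mL for 2 g, so each millilitre represents one gram of flour. Liquid retained by the flour or filters reduces the volume you collect but does not itself change the concentration.

I would consider whether the methanol makes the buffer standards unsuitable. Half-strength methanol could disturb both aptamer folding and DNase I, but only 2.5% reaches the assay. That is unlikely to have much effect, particularly with the pH buffered and magnesium and calcium supplied.

Flour components are the less certain influence. Extracted protein could compete for graphene oxide and raise the signal, while phytate could bind the cations and slow the nuclease. However, filtration removes starch and insoluble protein, the remainder is diluted, and flour has little native fluorescence at this red dye's wavelengths. Some bias is possible, but nothing given establishes its direction or supports a correction.

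Extraction loss is also worth weighing, since one millilitre per gram makes a thick slurry. Fumonisin B1 is very polar and dissolves readily in aqueous methanol, so solubility is no constraint at this level. With thorough mixing, I would roughly expect losses of up to a few tens of percent, whereas a twofold error would require half the toxin to stay behind. Blank flour and a portion spiked before extraction would measure the background and overall recovery if you need a validated result.

Report 100 μg/kg of flour, calculated as 5 ng/mL × 20 × 2 mL ÷ 2 g = 100 ng/g. State that it was calibrated against buffer standards and is not corrected for recovery.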